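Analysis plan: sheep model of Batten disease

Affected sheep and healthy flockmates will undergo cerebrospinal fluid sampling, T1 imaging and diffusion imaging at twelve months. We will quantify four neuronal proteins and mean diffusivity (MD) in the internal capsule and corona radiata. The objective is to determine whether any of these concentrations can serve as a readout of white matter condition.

Ventricular expansion may both dilute fluid proteins and inflate MD through partial volume, creating a correlation that outlasts anisotropy thresholds and white matter volume adjustment. We will therefore regress ventricular on intracranial volume and retain the standardized residual, V. For each protein and tract, MD ~ protein + sex + genotype will be fitted to the same sheep with and without V. We will report both coefficients, their intervals and 1 − (adjusted / unadjusted). Strongly attenuated associations will be declared indistinguishable from expansion, without presuming artifact. Because support is limited and comes from humans, we will also examine V against both measurements.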